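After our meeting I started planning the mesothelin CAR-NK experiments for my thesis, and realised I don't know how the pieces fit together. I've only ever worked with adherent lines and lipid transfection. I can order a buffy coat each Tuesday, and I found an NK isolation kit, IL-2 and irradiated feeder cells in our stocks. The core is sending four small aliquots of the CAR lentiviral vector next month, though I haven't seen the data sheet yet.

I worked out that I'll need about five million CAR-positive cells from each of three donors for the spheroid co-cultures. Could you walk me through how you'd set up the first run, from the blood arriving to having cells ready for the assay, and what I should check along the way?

Allow about three weeks to isolate, activate, transduce and expand. Get the data sheet first, for the titre, detection marker and especially the envelope. Baboon envelope works well on NK cells, whereas VSV-G often gives under 10%. Confirm biosafety approval, order RetroNectin and 3% methylcellulose stock (about 56 kDa), and practise one expansion while you wait.

On Tuesday, day 0, separate PBMCs over Ficoll and isolate NK cells from about 200 million, freezing the rest. Expect roughly 10 million, and check for over 90% CD56-positive, CD3-negative cells. Assuming your feeders are engineered K562s, mix two per NK cell in RPMI with 10% serum and 200 IU/mL IL-2. Feed every two or three days, keeping cells around 0.5 to 1 million per mL. Clumps are healthy.

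Around days 5 to 7, load vector onto RetroNectin-coated, non-tissue-culture 24-well plates, add 250,000 to 500,000 cells per well, and spin at 1,000 g for an hour at 32°C. Change medium the next day. Use one aliquot to pilot MOIs of 2, 5 and 10 alongside a mock, leaving one per donor without refreezing. With VSV-G, also test 6 µM BX795 during transduction to dampen antiviral sensing.

With baboon envelope, thickened medium can raise transduction severalfold over plain medium, possibly by prolonging receptor contact. It may not beat spinning, so pilot both. Combine 100,000 cells, vector, IL-2 and methylcellulose in 200 µL per uncoated 96-well, and wash after 24 hours. Aim for a final 3 centipoise, as thicker isn't better, calibrating 0.1 to 0.8% dilutions beforehand in a viscometer at 37°C. Thickening barely helps VSV-G, whose receptor is scarce on NK cells.

Measure CAR and viability around day 10, then restimulate with feeders at 1:1. Recheck nine days after transduction before choosing a method, since earlier staining can mislead. At 20% positive you need 25 million total cells, so aim for 40 million, which is realistic from one to two million transduced by days 17 to 21. Below 10%, sort before restimulating, or ask the core about baboon envelope.

Run the assay at least a week after the last feeders. Check that they have gone, that T cells haven't grown out, that viability exceeds 80% and that CAR expression has held. Confirm mesothelin on your targets and seed spheroids three days ahead. Compare against the same donor's mock cells at equal total numbers, ideally with mesothelin-negative spheroids too. Use the NK cells fresh, as freezing weakens their killing, and stagger donors so that one mishap can't cost all three.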